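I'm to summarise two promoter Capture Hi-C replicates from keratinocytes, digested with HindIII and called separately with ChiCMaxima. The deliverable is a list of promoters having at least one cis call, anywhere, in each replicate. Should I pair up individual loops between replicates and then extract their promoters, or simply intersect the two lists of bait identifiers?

Intersecting lists from sparse data gives me pause, because sampling noise can move a peak and break an exact match. In Capture Hi-C, one loop often lands several fragments away in the second library, so ChiCMaxima's exact agreement can fall below 10%. Reports vary between labs, and anyone matching loops should check their own nearest-call distances.

But that loss requires the wandering coordinate to be part of the match. My question uses only the bait, which the capture design fixes. If an other end moves five fragments, its promoter still has a call in each replicate, and my answer stays the same. Pairing loops would add a condition that nobody has asked for.

I'll take the unique bait identifiers from each call list, intersect them exactly, and label the result as promoters with a call in both replicates.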